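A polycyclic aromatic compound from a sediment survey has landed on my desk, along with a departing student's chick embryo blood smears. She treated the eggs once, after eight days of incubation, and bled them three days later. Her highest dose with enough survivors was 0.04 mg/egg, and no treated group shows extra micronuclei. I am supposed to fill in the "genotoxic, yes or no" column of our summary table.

Embryos this young can die of a compound before it produces measurable chromosome damage, which is how benzo[a]pyrene gets missed. With a ceiling so far under 1 mg/egg, I must leave the column open. I'll dose new eggs just once, on day 9, and bleed on day 11, since repeated applications offer no known gain in detection. Above all, I'll redo the range-finder, going above 0.4 mg/egg if soluble, and work up to the new 40% survival limit. The evidence is slim, so I'll measure the extra tolerance rather than assume it.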